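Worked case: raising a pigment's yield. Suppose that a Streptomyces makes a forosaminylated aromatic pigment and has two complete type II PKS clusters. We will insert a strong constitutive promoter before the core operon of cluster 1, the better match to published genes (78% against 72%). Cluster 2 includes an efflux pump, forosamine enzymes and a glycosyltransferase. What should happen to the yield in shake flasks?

The target has been selected on similarity in equipment that many pathways share. Such similarity probably measures relatedness, and close relatives can make different things.

Only the shared equipment favours cluster 1, while the pigment's characteristic sugar points to cluster 2. The yield may therefore fail to rise, inviting the false conclusion that PKS expression is not limiting.

A cluster that loses every core comparison can still be the producer. Since cluster 2 has both backbone and decoration genes, assume first that it makes the complete pigment. This does not hold uniformly across laboratories, so test it before engineering. Compare both clusters' transcripts in producing and nonproducing cultures, then inactivate the ketosynthase that tracks production. Direct the promoter work to that cluster if the pigment disappears and complementation restores it.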